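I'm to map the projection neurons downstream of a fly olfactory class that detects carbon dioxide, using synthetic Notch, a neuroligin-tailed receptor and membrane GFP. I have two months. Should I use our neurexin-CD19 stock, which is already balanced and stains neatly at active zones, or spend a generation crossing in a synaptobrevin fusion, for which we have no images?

Apart from convenience, the first offers only evidence of location. Reaching one milestone makes success look likelier than it is when other conditions remain. In the heat, mosquitoes with malaria cysts in the gut often never become infectious.

My milestone is ligand at active zones, and my remaining condition is silence everywhere else. If that fails, my map gains imaginary connections.

Neurexin fusions can label other glomeruli's neurons despite such staining, probably through nonsynaptic ligand, while synaptobrevin can trace specifically. I'll make the cross. Published experience is mixed, so I'll run both, counting labelled uniglomerular neurons with dendrites outside the donor glomerulus. I'll map only with a ligand that finds expected partners and keeps that count at driverless background.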